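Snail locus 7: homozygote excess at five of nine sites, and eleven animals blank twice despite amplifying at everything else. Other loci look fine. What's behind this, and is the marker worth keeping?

It's very likely a null allele, usually a primer site mutation. Carriers look homozygous, and your eleven blanks probably have two copies. Check that the blanks come mostly from those five sites, then estimate null frequencies in FreeNA.

- If you have plenty of loci, drop it, especially if nulls exceed about 20% at several sites.
- For population structure, keep it if results barely change without it, and report corrected FST. Exclude it from inbreeding estimates and parentage.
- If you need it, rerun the blanks with annealing 3 to 5 °C lower. Recovered product supports a primer mismatch, and the lasting fix is new primers. Retype apparent homozygotes too, since some will be hidden heterozygotes.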